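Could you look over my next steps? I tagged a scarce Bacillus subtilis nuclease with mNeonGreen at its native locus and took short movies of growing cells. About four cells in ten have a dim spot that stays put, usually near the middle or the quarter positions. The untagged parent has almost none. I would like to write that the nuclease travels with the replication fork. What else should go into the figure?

Add a strain with the nuclease coding sequence deleted from the fusion, so that mNeonGreen keeps the same promoter and translation signals. Check its brightness and growth. Your parent controls only for autofluorescence and noise, whereas unfused fluorescent protein can give apparently immobile spots in roughly a third of cells. That could be most of your signal. Labs report mixed results, so measure it in your Bacillus.

Score stable and transient spots separately in independent experiments. With stable fractions f for the fusion and b for mNeonGreen alone, (f − b)/(1 − b) estimates the specific fraction, assuming independence. A gap of a few points is unconvincing. Position adds little, because central and quarter windows can cover most of the nucleoid.

Also image washed stationary-phase cells kept in salts, confirming that they do not grow, and tag replisome subunits of known copy number to find your detection limit. Claim fork association only if growing fusion cells exceed both the unfused and non-replicating controls. If there is no excess, report no binding detected at that limit.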